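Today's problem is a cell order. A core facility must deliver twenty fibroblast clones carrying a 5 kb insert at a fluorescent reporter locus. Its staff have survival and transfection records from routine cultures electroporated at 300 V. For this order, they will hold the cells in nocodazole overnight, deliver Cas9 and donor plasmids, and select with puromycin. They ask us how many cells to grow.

Your answer depends on survival, and those records describe the wrong cells. Arrested fibroblasts tolerate pulses poorly, so the routine 300 V can kill most of them, while 250 V should spare about four-fifths. Settle delivery before you calculate.

If you keep the arrest, add 0.7 µg/ml nocodazole 15 hours before harvest. Longer exposure costs viability, and shorter exposure can leave fewer cells after selection. Suspend two million cells in 250 µl Opti-MEM with 20 µg of ethanol-washed plasmid, prepared at about 2 µg/µl. Start at 250 V in a 4 mm cuvette, or 625 V/cm, with two 10 ms square pulses 10 seconds apart.

Then try 75%, 85% and 100% of the usual voltage on arrested cells. Next day, divide live pulsed cells by live cells in an equally seeded, equally treated, unpulsed control. Keep whichever setting gives the most live transfected cells.

Now ask whether you need the arrest, because it adds little knock-in. You can instead give untreated cells the usual pulses with 7 µl of 2.5 mg/ml nocodazole in the 250 µl total. That makes 70 µg/ml and about 3% DMSO. Yes, I mean a hundred times the culture dose, since 40 µg/ml or less is unlikely to help. Plate without drug and change the medium after 15–18 hours. Apparent knock-in may rise about fourfold.

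The evidence comes from one reporter line, and results elsewhere are mixed, so run a pilot against matched DMSO. Score it after about ten days, with PCR and sequencing across both junctions. Resistance can persist without correct insertion, and deletions can also extinguish fluorescence.

Finally, divide confirmed clones by input cells in your pilot. Twenty divided by that yield is the number of cells to grow, before you add a safety margin.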